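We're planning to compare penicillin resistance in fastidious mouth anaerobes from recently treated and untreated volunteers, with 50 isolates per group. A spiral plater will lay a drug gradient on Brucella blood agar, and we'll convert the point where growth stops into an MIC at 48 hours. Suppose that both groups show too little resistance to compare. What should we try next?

Notice that you'll be inferring a concentration from a position on a plate, and then classifying it. Wherever an inferred value runs below the directly tested one, positives drop under the threshold. Both groups then get pushed towards zero, and a real difference between them can shrink from view.

Commercial gradient strips have that tendency with penicillin in these organisms. A spiral plate makes its gradient differently, and the reason for the strips' low readings is unknown, so for your instrument this is only a suspicion. If it is right, you might dismiss a real association with treatment, or recruit more volunteers only to misclassify their isolates too.

Before enlarging the study, confirm the susceptible results from both groups by agar dilution. Make one plate per doubling concentration across your breakpoint, using Brucella agar with 5% sheep blood, hemin and vitamin K. Spot about 100,000 colony-forming units, add reference strains, and incubate anaerobically for 48 hours. Compare the groups on those MICs, and accept that resistance is uncommon only if the susceptible isolates stay susceptible.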